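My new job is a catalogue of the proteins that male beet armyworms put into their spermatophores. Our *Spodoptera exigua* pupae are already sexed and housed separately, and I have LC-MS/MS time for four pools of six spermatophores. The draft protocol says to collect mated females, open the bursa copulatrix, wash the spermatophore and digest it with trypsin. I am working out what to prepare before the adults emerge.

Anything taken from a bursa has been bathed in female secretions, so I could credit her proteins to him even after washing. Deleting everything found in virgin females would also delete proteins that both sexes make.

I would have expected interrupted mating to yield only a fragment, but these males finish the spermatophore on their own. So I will watch virgin pairs after lights-off, allow five minutes of coupling, ease them apart and keep each male alive in a clean pot. When his spermatophore is complete, I will take it with clean forceps. There is no established waiting time, so a few practice pairs must show me when growth stops and whether the bulb, neck and filling look natural. Partial ones get discarded.

Cleavage still happens without her, apparently through his own proteases. That means prompt snap-freezing, inhibitors in the extraction buffer and a semi-tryptic search.

Purity is inferred, and equivalence across the proteome is untested. I will request extra runs for natural spermatophores and virgin tracts of both sexes, including male accessory glands.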